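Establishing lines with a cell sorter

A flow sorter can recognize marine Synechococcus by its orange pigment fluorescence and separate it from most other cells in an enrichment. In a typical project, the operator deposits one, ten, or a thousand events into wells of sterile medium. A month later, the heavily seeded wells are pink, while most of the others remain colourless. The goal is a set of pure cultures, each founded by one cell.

Sorting more wells may achieve little, because isolated cells often need chemical help from heterotrophs. Supply it across a membrane. Set 100,000 live helpers/mL in 0.3% agarose medium, add a 0.2 µm filter, and promptly spot sorted cells at about one per 10 µL. Dry every spot completely, or stray bacteria can swim and multiply. Colony numbers near the input support single-cell origin. Sorting can itself injure cells, so compare with unsorted spots, and confirm purity using marine broth and DNA staining.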